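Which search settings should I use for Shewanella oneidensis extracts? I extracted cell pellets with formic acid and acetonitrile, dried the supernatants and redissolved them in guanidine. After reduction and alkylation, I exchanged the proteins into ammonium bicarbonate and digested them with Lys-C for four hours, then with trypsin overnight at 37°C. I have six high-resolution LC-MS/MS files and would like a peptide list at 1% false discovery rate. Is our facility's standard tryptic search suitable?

Yes, use the standard search with two missed cleavages.

Extracts like yours need different settings when trypsin gets only a brief, hot incubation in guanidine, such as 15 minutes in a microwave. Long, partly cut peptides can then make up most of the sample, and a search limited to two missed cleavages never scores many of the correct sequences. For such a digest, you would inspect the raw precursor masses and compare limits from two through five, expecting the highest to give roughly two to three times as many peptides.

However, you removed the guanidine and gave the proteins Lys-C followed by a whole night of trypsin. That is a thorough digestion, so nearly all your peptides should have two or fewer uncut sites. A higher limit would mainly add search time and opportunities for chance matches.

Select tryptic specificity, keep the usual peptide mass and length ranges, and specify the cysteine modification that matches your alkylating reagent. Search all six files against the Shewanella proteome with contaminants and decoys, and filter at 1% as planned.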